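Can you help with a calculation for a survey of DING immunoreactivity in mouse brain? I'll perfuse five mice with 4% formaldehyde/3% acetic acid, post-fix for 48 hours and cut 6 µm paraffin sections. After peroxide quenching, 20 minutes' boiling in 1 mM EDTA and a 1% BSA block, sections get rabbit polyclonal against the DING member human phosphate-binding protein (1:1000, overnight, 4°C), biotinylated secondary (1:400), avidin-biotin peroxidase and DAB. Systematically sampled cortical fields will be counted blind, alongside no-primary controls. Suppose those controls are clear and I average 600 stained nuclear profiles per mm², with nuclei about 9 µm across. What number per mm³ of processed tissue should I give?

A thin section contains a profile of every nucleus that it cuts, including nuclei whose centres lie above or below it. A 9 µm nucleus can appear in a 6 µm section if its centre is within the section or within 4.5 µm of either face. Your counts therefore sample an effective depth of 6 + 9 = 15 µm, which is the basis of the Abercrombie correction.

The number per volume is the profile density divided by that depth:

600 per mm² ÷ 0.015 mm = 40,000 per mm³.

Dividing by section thickness alone would give 100,000 per mm³, which is 2.5 times too high.

Could some staining come from the polyclonal sticking nonspecifically? Clear no-primary controls exclude background from the secondary, endogenous biotin and peroxidase, but they do not test what the primary binds. That would matter if you claimed that every counted nucleus contains a DING protein, which would need separate specificity evidence. Your quantity here is the density of immunoreactive nuclei, and its conversion from profiles is the same whatever the antibody is binding.

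The calculation treats nuclei as roughly spherical and takes 9 µm as their full diameter in the processed sections. Very thin grazing profiles tend to be missed, so the estimate may be slightly low. No shrinkage correction is needed, because you are expressing the result per volume of processed tissue.

Calculate a value for each mouse and give the mean with the standard deviation across the five animals. With your figures, report approximately 40,000 immunoreactive nuclei per mm³ of processed cortex, Abercrombie-corrected.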